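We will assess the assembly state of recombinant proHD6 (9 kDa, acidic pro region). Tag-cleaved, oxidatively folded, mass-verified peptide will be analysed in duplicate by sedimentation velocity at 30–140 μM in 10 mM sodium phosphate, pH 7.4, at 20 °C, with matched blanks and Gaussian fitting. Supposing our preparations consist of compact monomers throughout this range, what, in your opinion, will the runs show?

The expected sedimentation coefficient follows from mass, buoyancy and friction. A 9 kDa peptide with a partial specific volume of about 0.71 mL/g would sediment at roughly 1.7 S as an anhydrous sphere. A frictional ratio of 1.2–1.3, typical of a compact, hydrated protein, lowers this to roughly 1.3–1.4 S. A similarly compact dimer would run about 1.5 times faster, near 2 S.

Phosphate could conceivably bind the peptide and alter its shape or association, making the result specific to this buffer. However, monomers are stipulated, and a few bound ions would add little mass. Mimicking a dimer would require a reduction in friction beyond what even a perfect sphere allows. The buffer therefore limits extrapolation to intestinal conditions without upsetting this prediction.

The acidic pro region also raises the possibility of electrostatic retardation at low salt. The buffer's ionic strength is roughly 25 mM, whereas a net charge of around minus five at 140 μM brings less than 1 mM of counterions. Screening should be adequate, leaving a slowing of perhaps several percent at the highest loading, much smaller than the gap between monomer and dimer.

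The runs should therefore show one slow boundary, fitted by a single Gaussian centred at roughly 1.2–1.4 S. The peak will be broad because so small a peptide diffuses rapidly. Its position should stay nearly constant from 30 to 140 μM, perhaps drifting slightly downward, with no faster species emerging. Any mass derived from sedimentation and diffusion should be near 9 kDa.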